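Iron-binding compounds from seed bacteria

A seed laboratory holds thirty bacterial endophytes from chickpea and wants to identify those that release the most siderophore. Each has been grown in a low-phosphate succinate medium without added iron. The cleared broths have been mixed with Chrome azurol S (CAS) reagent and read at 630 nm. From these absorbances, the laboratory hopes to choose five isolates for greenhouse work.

These readings describe performance on succinate alone. Carbon source can change siderophore output severalfold or nearly abolish it. Substituting glucose merely puts different strains at a disadvantage, so selection requires parallel cultures.

Wash each preculture three times in saline and inoculate M9-type medium without added iron, using 20 mM glucose in one flask and succinate in another. Where feasible, include a third substrate, such as 5 mM benzoate. Sample on days 3, 5, and 9.

Reducing phosphate protects the assay but can cost over half the yield. Compare about 70 mM with 7 mM on several isolates, recording biomass and final pH, and retain full strength if it produces more. Control its interference by diluting supernatants and the medium blank fivefold in water, or further to reach the linear range.

From stable absorbances, calculate (blank − sample)/blank. Convert using desferrioxamine B standards in equally diluted medium, then multiply by the dilution factor. Rank each endophyte by its highest titer across conditions. The values are semiquantitative, so close results count as ties.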